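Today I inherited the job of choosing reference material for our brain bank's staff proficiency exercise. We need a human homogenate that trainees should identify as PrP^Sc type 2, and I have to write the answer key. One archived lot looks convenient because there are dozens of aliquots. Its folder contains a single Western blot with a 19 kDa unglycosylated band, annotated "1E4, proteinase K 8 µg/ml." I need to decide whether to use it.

I cannot base an answer key on that film. Although I would expect gentle digestion to leave longer fragments, 1E4 at this dose can show 19 kDa from type 1 or protease-sensitive abnormal PrP. I will mark the lot untyped.

Next I will titrate the enzyme from 0 to 100 µg/ml beside both known types and non-CJD brain. The lot qualifies only if its 19 kDa band holds above 25 µg/ml, normally at 50–100, with correct controls and 3F4 agreement. If it yields to 21 kDa or disappears, I need another lot.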